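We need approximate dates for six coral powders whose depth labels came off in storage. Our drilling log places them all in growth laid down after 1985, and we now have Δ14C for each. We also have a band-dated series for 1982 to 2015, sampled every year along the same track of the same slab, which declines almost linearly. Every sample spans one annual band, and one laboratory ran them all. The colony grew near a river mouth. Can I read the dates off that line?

Adjusting these dates for the river would be a hasty mistake, because it would shift all six without cause. A coral line misleads when it stands in for something that recorded a different Δ14C level. If it lies above local fish otoliths, for example, matching their cores to it makes the fish seem too young, and the gap must be measured with known-age otoliths.

Your powders and your reference come from one track of one slab. Whatever the river did to the reference, it also did to the powders, so you can read the dates directly.

Fit Δ14C = a + b × date, using the midpoint of each dated band. For each powder, calculate date = (measured Δ14C − a)/b. To express the uncertainty, draw the 95% prediction limits and report the range of dates over which they contain that value.

Check that the results agree with the drilling log and fall within the years the series covers. Powders with similar values may have overlapping ranges, so avoid claiming an order for those.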